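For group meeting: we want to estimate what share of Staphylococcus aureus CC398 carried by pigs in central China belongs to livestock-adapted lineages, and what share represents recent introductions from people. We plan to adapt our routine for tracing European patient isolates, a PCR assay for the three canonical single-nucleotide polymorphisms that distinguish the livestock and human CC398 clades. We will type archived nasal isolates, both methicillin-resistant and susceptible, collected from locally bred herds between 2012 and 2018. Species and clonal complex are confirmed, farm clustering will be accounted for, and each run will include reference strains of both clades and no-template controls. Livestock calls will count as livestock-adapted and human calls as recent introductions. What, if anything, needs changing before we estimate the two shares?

The technical safeguards are appropriate. Confirming species and clonal complex excludes off-target isolates, reference strains and blanks check the reactions, and accounting for farms addresses clustering. Including susceptible isolates also avoids selecting lineages by resistance.

The harder question is whether the calls mean the same thing in Chinese pigs as in European patients. The three polymorphisms identify branches of the CC398 tree, and they do not themselves measure host adaptation or the date of a host jump. They are informative in Europe because the dominant livestock population belongs to one branch. A livestock call in China would still reasonably indicate membership of that branch.

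The human call is less secure. CC398 is ancestrally human-associated, so a lineage that entered Chinese pigs independently could retain the human-type bases even after decades of transmission among pigs. It would give exactly the same result as a strain acquired from a farm worker last month. Locally bred herds make this a serious possibility, since their strains need not descend from the European livestock population. The reference strains would perform perfectly while this misclassification occurred, and its effect would be to inflate recent introductions and understate livestock adaptation, potentially by a large margin.

Recurrence across farms and years would hint at establishment, but repeated spillover could produce that too. Separating the two requires finer ancestry. Established lineages should form pig-dominated clusters persisting over years, whereas recent introductions should be scattered among close human relatives. Loss of the human immune-evasion genes would be supporting evidence.

The interpretation therefore needs changing before the shares are estimated. Keep the PCR as a clade screen, and sequence a sample spanning farms, years and both calls, weighted towards human calls, alongside regional human CC398 genomes. Estimate the shares from that phylogeny, allowing for the sampling weights and leaving ambiguous isolates unassigned.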